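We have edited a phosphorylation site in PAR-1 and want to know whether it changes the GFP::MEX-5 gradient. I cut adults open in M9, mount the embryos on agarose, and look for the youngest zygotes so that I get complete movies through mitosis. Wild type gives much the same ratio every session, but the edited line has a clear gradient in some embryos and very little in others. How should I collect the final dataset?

Stop choosing the youngest zygotes. They establish polarity under the coverslip, and even mild compression then can make a weakly polarizing mutant inconsistent. Wild type is generally tolerant, so it cannot control for this.

Have the microscope and a 2% pad ready, dissect, and record when the coverslip touches down. Stage at once, with fluorescence off. In both lines, require that the maternal pronucleus is already moving toward the paternal one, or that the zygote is further along but still measurable. Such embryos did their polarizing in the uterus. Two visible pronuclei alone do not qualify. If a slide holds only younger or unclear embryos, make another instead of waiting.

Capture the midplane at nuclear envelope breakdown, keeping any pronuclear meeting images as a separate set. Compute (anterior − background)/(posterior − background) from fixed windows, taking background from untagged embryos.

Finally, graph ratio against mounting stage. If your earliest accepted mutants are shifted or noisier, delay the cutoff for both lines and repeat. This advice derives from one phosphorylation-site mutant, so compare with your early-mounted movies before blaming compression for the scatter.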